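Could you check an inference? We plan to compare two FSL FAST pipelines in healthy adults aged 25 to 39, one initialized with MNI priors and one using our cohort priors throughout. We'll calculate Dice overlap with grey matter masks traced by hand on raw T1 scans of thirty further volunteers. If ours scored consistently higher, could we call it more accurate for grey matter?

Both pipelines impose expectations about anatomy, and mistaken expectations can resurface in fitted results. MNI priors can bias FAST through initialization alone, and cohort priors averaged from such runs inherit part of that bias. Two sets of masks can therefore agree simply through common ancestry.

To spoil your inference, that inheritance would have to reach the reference masks. Yours will be drawn on raw images, from people who contributed nothing to the priors. Any error introduced by either set of priors will count against its own pipeline, which is just how validation is supposed to work.

So yes, read the scores in the ordinary way. Compare them within each volunteer, and if yours are consistently higher, report better grey matter accuracy than MNI initialization in this population.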